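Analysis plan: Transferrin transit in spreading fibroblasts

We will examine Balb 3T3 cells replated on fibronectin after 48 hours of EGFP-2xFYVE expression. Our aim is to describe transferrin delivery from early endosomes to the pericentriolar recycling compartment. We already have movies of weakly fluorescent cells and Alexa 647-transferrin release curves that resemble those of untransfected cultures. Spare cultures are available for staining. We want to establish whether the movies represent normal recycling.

First, determine whether the expressing cells still have a central Rab11a cluster. By sequestering PI3P, 2xFYVE can eliminate this compartment much as a Vps34 inhibitor does. Release can continue at its normal rate, apparently from early endosomes, and weak expressers can also lose central transferrin. Our curves and cell selection therefore cannot validate the movies.

1. We will compare expressing cells with untransfected neighbours, EGFP alone and the non-binding double C215S probe. All three controls should keep the cluster.
2. We will load transferrin for 45 minutes and image its location alongside measuring release. Matched coverslips will be stained for Rab11a with γ-tubulin, and for Rab5.
3. We will acquire whole-cell confocal stacks, because roughly a fifth of normal cells hold the compartment beneath the nucleus.
4. We will define a juxtanuclear zone as a 90-degree sector facing the centrosome and extending half a nuclear diameter, plus a subnuclear zone and the remaining periphery. Each zone's background-corrected Rab11a signal will be divided by the cell total. About half should be juxtanuclear in controls.
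5. We will calculate three-dimensional Manders coefficients as the fraction of transferrin signal overlapping Rab11a, and separately Rab5. These and the zone fractions will be plotted against EGFP intensity. Scattered Rab11a, with transferrin in enlarged endosomes carrying Rab5 and the probe, will indicate disruption.
6. We will test PI3P dependence in untransfected cells with 3 µM VPS34-IN1 for one hour, confirming that EEA1 leaves endosomes. The cluster should disperse and then return about 30 minutes after washout. Wortmannin and LY294002 may fail to disperse it.

Movies will count as representative only within an expression range that matches the controls, if one exists. The unperturbed compartment will be illustrated in probe-free cells co-stained for endogenous EEA1. Because evidence for dispersal by probes is mainly qualitative, we will assume no particular effect size.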